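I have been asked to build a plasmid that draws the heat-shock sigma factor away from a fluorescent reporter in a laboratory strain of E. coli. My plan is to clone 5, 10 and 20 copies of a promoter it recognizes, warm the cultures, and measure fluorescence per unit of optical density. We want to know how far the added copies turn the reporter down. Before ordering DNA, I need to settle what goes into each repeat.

A reporter responds to a decoy according to how much protein the decoy takes out of circulation, and site count alone does not settle that. I remember this from TetR circuits in E. coli, where operators on their own shift output more than the same number inside intact promoters. If TetR were my target, I would leave out the promoter elements.

But my target is a sigma factor. As part of RNA polymerase holoenzyme, it recognizes the promoter itself. There is no separate operator to keep, and trimming away the promoter elements would remove the very site I need.

So the job needs only ordinary care. I will put all three lengths on one backbone and estimate sites per cell by multiplying promoters per plasmid by plasmid copy number. My baseline will be cells carrying that backbone with no insert, since a vector can affect both fluorescence and growth. Every culture will get the same temperature shift. I am ordering the intact promoter repeats as planned.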